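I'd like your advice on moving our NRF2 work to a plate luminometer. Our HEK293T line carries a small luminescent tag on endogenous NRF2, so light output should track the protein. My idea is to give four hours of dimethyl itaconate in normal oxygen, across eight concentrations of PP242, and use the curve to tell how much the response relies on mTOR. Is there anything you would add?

I would add a full Torin1 curve. Even a tidy PP242 dose response can point you toward mTOR wrongly. At normal oxygen, HEK293T cells lose drug-induced NRF2 accumulation with PP242 but keep it with Torin1, rapamycin, or serum and amino acid starvation. I suspect a second target, although PP242 could just be the more complete mTORC1 inhibitor. Anticipate this in your tagged line, and verify it, because labs don't all agree.

Include vehicle, 20–100 nM rapamycin and starved wells too. Pair every condition with wells lacking activator, normalize light to cell number, and subtract to get induction. Repeat on separate days.

From sister wells, blot phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. Build the Torin1 series around 250 nM, reaching suppression at least equal to PP242's and continuing severalfold past the last visible bands.

Should induction fall with both drugs as the markers fade, follow up genetically. Should it survive both with markers nearly gone, report no detectable requirement in this assay. Should it fall with PP242 only, call that a likely off-target effect.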